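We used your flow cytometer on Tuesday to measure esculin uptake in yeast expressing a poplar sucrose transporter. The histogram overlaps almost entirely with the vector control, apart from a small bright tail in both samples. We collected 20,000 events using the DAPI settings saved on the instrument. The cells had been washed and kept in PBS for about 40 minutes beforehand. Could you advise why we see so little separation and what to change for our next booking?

The likeliest cause is the PBS. Uptake needs acidic conditions, and loaded cells may lose dye while waiting. Next time, load with 1 mM esculin in 25 mM sodium phosphate, pH 4, for an hour at 30°C, wash in that buffer cold, and run promptly from ice.

Also check which laser the DAPI settings use, as 355 nm excites esculin much better than 405 nm. Collect near 450 nm. The shared bright tail is probably dead cells or clumps, so gate on singlets that exclude propidium iodide. Your event count is fine.

Bring unstained cells and an Arabidopsis SUC2 positive control, and check them under a UV microscope first. Bright cells that won't separate implicate the settings. If only SUC2 glows, check your transporter's localisation and try radiolabelled sucrose. For a low-affinity SUT4 type, first try 8 mM esculin at pH 5. Results vary between labs, so check against matched vector cells and with sucrose competition.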